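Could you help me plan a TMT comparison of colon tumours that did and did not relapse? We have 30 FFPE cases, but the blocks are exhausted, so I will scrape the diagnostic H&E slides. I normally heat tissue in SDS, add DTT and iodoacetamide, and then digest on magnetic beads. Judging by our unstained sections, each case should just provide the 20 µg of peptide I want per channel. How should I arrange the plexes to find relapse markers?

Move reduction and alkylation to after the SP3 bead clean-up, or you may be unable to fill those channels. Treating H&E lysate directly with DTT and iodoacetamide can cost up to 80% of the peptide, turning an expected 20 µg into as little as 4 µg. Later washes cannot be trusted to rescue it, whereas washing first gives roughly normal yield. Eosin is the suspected cause.

1. Extract and de-crosslink the scrapings in 2% SDS, 300 mM Tris, pH 8, leaving out both reagents.
2. Clear the lysate and add 10 µg of beads per µg of protein, then 2.5 volumes of acetonitrile. Shake for 10 minutes.
3. Remove the liquid on a magnet. Wash twice with 70% ethanol and once with acetonitrile.
4. Resuspend in 80 µL of 50 mM ammonium bicarbonate. Now reduce with 10 mM DTT for 45 minutes at 50 °C.
5. Cool, and alkylate with 20 mM iodoacetamide for 45 minutes at 22 °C in the dark.
6. Digest with 1:50 trypsin overnight at 37 °C, followed by an equal dose for four hours.
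7. To remove residual SDS, add formic acid to 1%, then acetonitrile to 95%. Bind for 10 minutes, wash with acetonitrile and elute in 2% DMSO.

The evidence is limited to human brain, so first try both orders on spare stained and unstained colon sections from several patients. Measure peptide fluorometrically. For equal tissue amounts, stained yield divided by unstained yield should approach one with washing first. Also compare missed cleavages and check that profiles group by patient.

Then assay each real digest before fixing the amount per channel. Make sure no ammonium bicarbonate remains to compete for the label. Use two 16-plexes, each holding 15 cases and a common pooled reference, with relapse status balanced between them.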